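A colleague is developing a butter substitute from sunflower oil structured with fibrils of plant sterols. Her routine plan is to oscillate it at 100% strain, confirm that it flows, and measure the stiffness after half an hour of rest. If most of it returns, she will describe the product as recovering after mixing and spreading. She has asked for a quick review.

Flow alone does not make the test harsh. Some fibrillar silicone oil gels heal after 100% strain but recover roughly a tenth of their measured G′ after sustained 700%, and her oleogel might do likewise.

She should shear fresh portions at 100% and, say, 700% on the same schedule, reporting each recovered G′ as a percentage of its initial value. Similar recoveries would persuade me that the mild run suffices for this spread. Until then, she should run both, and check knife-spread material before making the claim.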